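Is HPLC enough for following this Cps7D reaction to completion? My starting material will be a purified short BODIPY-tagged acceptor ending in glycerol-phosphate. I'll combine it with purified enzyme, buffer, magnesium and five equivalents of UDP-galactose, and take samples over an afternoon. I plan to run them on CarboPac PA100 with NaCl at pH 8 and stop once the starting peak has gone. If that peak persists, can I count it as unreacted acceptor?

Best answer: Yes, HPLC is enough, and you can count that peak as unreacted acceptor.

Retention becomes misleading with this enzyme when it has both UDP-galactose and CDP-glycerol and adds a few complete repeats to a short acceptor. The galactose shifts the molecule earlier, the glycerol-phosphate shifts it back by about the same amount, and extended material ends up near the starting peak. Those reactions are scored by PAGE.

Your mixture has no CDP-glycerol. The enzyme can add one galactose to the glycerol-phosphate end, and then it has to stop, however many equivalents of UDP-galactose remain. No repeat is completed, so nothing offsets the first shift. A single transfer of this kind is visible under your conditions, with the galactosylated product eluting earlier than the acceptor.

Inject the starting material to fix its retention time, then integrate the two peaks in each sample. Estimate conversion as the product area divided by the sum of the product and acceptor areas. Stop the reaction when the earlier peak has replaced the starting one.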